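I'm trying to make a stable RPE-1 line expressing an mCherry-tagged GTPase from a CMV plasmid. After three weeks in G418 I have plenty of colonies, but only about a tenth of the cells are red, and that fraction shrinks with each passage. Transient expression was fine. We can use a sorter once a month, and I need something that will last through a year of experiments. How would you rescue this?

I'd remake the line with a doxycycline-inducible lentivirus. Your GTPase probably slows growth, letting nonexpressers take over, with CMV silencing and plasmid breakage adding to the losses.

1. Choose blasticidin or G418 selection, since hTERT RPE-1 cells already resist hygromycin and often puromycin.
2. Transduce at an MOI around 0.3 and select without doxycycline.
3. Induce with 100 ng/mL for 24 hours before your sort, and collect dim to moderate cells.
4. Expand uninduced, freeze 20 vials, and thaw afresh every two months.

An mCherry-only control that stays red would implicate the GTPase. If it fades too, constitutive EF1α expression with IRES-linked resistance should suffice. PiggyBac works if you can't use virus. Meanwhile, sort and freeze your remaining red cells for short experiments.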